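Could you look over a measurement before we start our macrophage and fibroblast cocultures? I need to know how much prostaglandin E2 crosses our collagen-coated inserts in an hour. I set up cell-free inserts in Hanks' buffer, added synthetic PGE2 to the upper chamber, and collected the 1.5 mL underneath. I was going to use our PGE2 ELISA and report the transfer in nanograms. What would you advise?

Use the ELISA as planned. Overestimation is a concern when activated cells release other cyclooxygenase products that the antibody may recognize, but your inserts held no cells to produce them. Run buffer-matched standards and a blank, interpolate readings within range, correct for dilution, and multiply ng/mL by 1.5 mL. That is your transferred PGE2.

Once macrophages are added, absolute values will need another look. The discrepancy appears in some labs and not others, so check split coculture samples by isotope-dilution liquid chromatography with tandem mass spectrometry then.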